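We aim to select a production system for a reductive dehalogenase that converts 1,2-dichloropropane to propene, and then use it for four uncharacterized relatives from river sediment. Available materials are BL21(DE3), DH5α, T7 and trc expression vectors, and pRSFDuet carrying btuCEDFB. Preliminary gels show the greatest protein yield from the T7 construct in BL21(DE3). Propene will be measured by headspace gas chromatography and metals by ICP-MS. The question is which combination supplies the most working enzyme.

The lead candidate will be the trc construct in DH5α with the btuCEDFB plasmid. Gel yield will not guide selection, because it includes protein without cobalamin or iron-sulfur clusters. DH5α can provide markedly more activity than BL21(DE3) even through native B12 uptake. The high-copy helper may add roughly another factor of two in activity and cobalt content, although DH5α lacks the polymerase for its T7 promoters.

Both expectations have a slim evidence base and will be checked with the characterized enzyme. Each host will carry the trc construct with either the helper or empty pRSFDuet, in independent triplicate cultures. The T7 construct in BL21(DE3) will serve as a reference. Differences will be attributed to a single component only where all others match.

All cultures will be grown aerobically in rich medium, with hydroxocobalamin added to 1 µM at OD600 0.4–0.6. At 0.8–1.0, they will be chilled, purged with nitrogen, supplemented with iron and cysteine, and induced overnight with 1 mM IPTG at 15 °C. Harvest, lysis, purification and assays will be anoxic.

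The primary outcome will be propene formed per amount of cells in lysates supplied with titanium(III) citrate and methyl viologen, after subtracting a control lacking the dehalogenase. Systems will be ranked on this value.

Purified protein will be assessed against a full complement of one cobalt, eight irons and eight acid-labile sulfides. We will calculate two quantities:

Occupancy = moles of cobalt / moles of enzyme

Corrected activity = specific activity / occupancy

If corrected activity is steady across conditions, we will treat cobalamin loading as the probable source of differences in specific activity.

The four relatives will be screened only after the system is chosen. Each will have its own occupancy measurement, since good loading of one enzyme does not predict another's. Negative results from poorly loaded preparations will be reported as inconclusive. Should a strain engineered for iron-sulfur assembly become available, it will take priority for testing, as it may perform far better.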